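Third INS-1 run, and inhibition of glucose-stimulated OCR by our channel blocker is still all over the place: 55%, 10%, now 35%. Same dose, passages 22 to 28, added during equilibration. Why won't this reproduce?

My first suspect is a variable glucose response, since INS-1 OCR rises are often small enough to make percent inhibition noisy. Compare the absolute rises in vehicle and blocker wells across your three runs.

- If vehicle responses vary, standardize density, feeding and low-glucose preincubation (try 2.8 mM for two hours, then 16.7 mM). If they decline with passage, thaw earlier cells.
- If only treated responses vary, suspect exposure, because equilibration time drifts. Use fresh aliquots, constant BSA and a timed 30 minutes before glucose.
- If the blocker shifts basal OCR, baseline normalization is distorting the result: a raised baseline with an unchanged peak looks like inhibition. Adding it during equilibration hides any shift, so inject it from a port after three baseline readings, read again before glucose, and compare rises from the pre-drug baseline.

Next time, use at least six wells per group. If scatter persists, run a dose response, as you may be on the curve's steep part.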